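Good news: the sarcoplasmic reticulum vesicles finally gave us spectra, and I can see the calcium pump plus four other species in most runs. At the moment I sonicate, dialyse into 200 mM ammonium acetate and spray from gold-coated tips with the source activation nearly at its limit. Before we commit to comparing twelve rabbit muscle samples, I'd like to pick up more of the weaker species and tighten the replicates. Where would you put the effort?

Put most of it into the membrane preparation and spray buffer. The calcium pump dominates these membranes, and with activation nearly at its limit, cleaner vesicles and easier release will gain you more than further tuning.

Wash with 0.6 M KCl to remove myosin and other adhering proteins, then separate light and heavy fractions on a sucrose gradient. The heavy fraction is richer in junctional proteins and your best chance of new species. Dialyse through at least three changes, sonicate afterwards with fixed volume and energy, and spin at about 10,000 g for five minutes. On one split preparation, compare 200 and 500 mM ammonium acetate, keeping an unwashed control in case you lose partners you care about.

Also try 5% (v/v) glycerol in the final sample. It stabilises vesicles and supercharges mildly, which may release weaker species and steady the spray. That amount suits bacterial vesicles and may not carry over to muscle, so compare with and without at identical settings and tip size, keeping it if you resolve more species or spray longer.

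At the instrument, collect narrower m/z windows that exclude the strongest pump peaks, at two or three fixed activation levels, since your current setting may be breaking up fragile complexes. If weak species still don't emerge, use bottom-up proteomics for their abundance.

Before committing, prepare one muscle three times and spray each preparation from three tips. That shows whether preparation or emitters limit precision, and how small a difference you could detect. Then lock the protocol, use the same muscle type throughout, randomise the twelve, and run a pooled reference each day. Compare intensities relative to the pump, checking by gel that the pump itself isn't changing.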